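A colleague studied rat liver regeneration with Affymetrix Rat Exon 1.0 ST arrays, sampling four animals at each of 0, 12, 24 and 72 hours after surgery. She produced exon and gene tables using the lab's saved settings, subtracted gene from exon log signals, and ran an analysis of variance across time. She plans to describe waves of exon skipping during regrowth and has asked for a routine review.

The saved settings need changing, because they use PLIER for exons and IterPLIER for genes. IterPLIER tends to register a bigger swing for the same expression change. Whenever a cell cycle gene rises, its exons will seem to lag and be scored as skipped. When a metabolic gene falls, its exons will seem included. A time course can thus turn waves of expression into convincing waves of splicing.

She should reprocess all sixteen arrays together through `apt-probeset-summarize -a rma`, once with core probesets (`-s`) and once with core meta-probesets (`-m`). Both outputs are already log2. After keeping uniquely hybridizing, detected exons in genes expressed at the times being compared, she can repeat her subtraction and test.

For each later time against hour zero, she should plot the splicing index, ΔE − ΔG, against the gene change ΔG. Each correlation should be close to zero. She should also tally skipping and inclusion separately for rising and falling genes, watching for a lopsided split that reverses. Passing these checks does not establish individual events, so her featured exons need RT-PCR.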